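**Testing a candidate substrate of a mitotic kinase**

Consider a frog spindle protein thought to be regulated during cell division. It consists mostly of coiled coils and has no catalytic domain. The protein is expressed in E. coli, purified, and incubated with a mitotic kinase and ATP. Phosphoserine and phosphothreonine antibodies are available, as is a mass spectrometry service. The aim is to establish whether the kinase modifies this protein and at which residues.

Most people would first blot the finished reaction and send the band for site mapping. This assumes that the substrate began without phosphate. However, bacterial kinases can phosphorylate a eukaryotic protein on serine, threonine and tyrosine during expression, creating false sites or masking a real increase. The starting state must therefore be measured.

1. Reserve one batch for every comparison, because purification conditions, including phosphatase inhibitors, may change the background.

2. Blot the untreated protein and analyse it by mass spectrometry, allowing phosphate on all three residues. This is the most important step. Examine each band separately, since even a faster band may be phosphorylated.

3. If you strip the protein with phosphatase, check the result. Lambda phosphatase may work only partly, and alkaline phosphatases may have no visible effect. Surviving signal can still be real phosphate. Remove or inhibit the enzyme before continuing.

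4. Assemble the complete reaction alongside controls with no substrate, no kinase and inactive kinase. Where possible, use gamma-labelled radioactive ATP, which reveals only newly transferred phosphate.

5. If you use antibodies, measure the unsaturated phospho-signal, P, and substrate amount, S. Calculate P/S for the complete reaction minus P/S for the no-kinase reaction. Accept only a reproducible gain that requires ATP and active kinase.

6. Map treated and untreated protein together. Assign to the kinase only sites that appear or increase, and confirm that mutating them lowers new incorporation. Regions without peptide coverage remain unknown, and sites acquired in bacteria need not be used in the frog.

The evidence for this background is too limited to say how common it is. Step 2 answers the question for your own preparation, and if it reveals no signal, ordinary controls are enough.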